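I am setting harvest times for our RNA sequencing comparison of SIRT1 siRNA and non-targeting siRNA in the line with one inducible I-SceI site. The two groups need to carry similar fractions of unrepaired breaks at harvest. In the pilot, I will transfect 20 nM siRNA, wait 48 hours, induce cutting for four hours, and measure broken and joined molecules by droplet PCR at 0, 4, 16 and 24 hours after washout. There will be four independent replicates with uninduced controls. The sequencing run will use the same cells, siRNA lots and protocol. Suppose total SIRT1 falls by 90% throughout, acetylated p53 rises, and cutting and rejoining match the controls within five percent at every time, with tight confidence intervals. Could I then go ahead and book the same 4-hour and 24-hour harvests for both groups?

A 90% knockdown leaves some SIRT1, and a small pool retained on chromatin could be enough to serve a single break. The rise in acetylated p53 supports a loss of activity in the cell without proving a loss at that site. You therefore could not conclude that SIRT1 is dispensable for repair. For scheduling, though, you need only know whether this particular treatment changes the fraction of broken molecules. The sequencing run uses the same cells, siRNA lots and protocol, so whatever enzyme remains in the pilot should remain there too.

Timing offers little room for surprise. You will have measured both proposed harvests directly, with knockdown holding throughout, so a brief difference between samples would not alter the fractions at harvest. Agreement at washout and at 16 hours also makes it unlikely that two quite different curves merely cross at your chosen times. Four independent replicates with tight intervals make this positive evidence of similarity, and the uninduced controls account for leaky cutting and breakage during extraction.

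Droplet PCR does leave parts of the history unresolved. A perfectly rejoined site looks like one that was never cut, and it can be cut again, so the groups could reach the same state through different numbers of repair cycles. Your requirement concerns the state they have reached. Extensive resection could remove a primer site and hide a break, but a substantial excess in one group should leave it short of broken or joined molecules, and both measures match throughout. Selective death of cells carrying breaks would similarly have to be offset very neatly to preserve that agreement at all four times.

The groups may well transcribe differently in response to the same damage, especially with p53 more acetylated, but that is what you are sequencing to find out. Given those pilot results, I would be confident that the break fractions are matched well enough. Yes, book the 4-hour and 24-hour harvests for both groups, timed from washout as in the pilot.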